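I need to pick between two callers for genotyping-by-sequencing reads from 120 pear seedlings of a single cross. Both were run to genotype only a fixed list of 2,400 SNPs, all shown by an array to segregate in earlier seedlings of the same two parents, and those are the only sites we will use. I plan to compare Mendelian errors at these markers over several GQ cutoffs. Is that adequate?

Yes, go ahead. Comparing only segregating markers misleads when callers also discover sites, because overcalled heterozygotes then create false SNPs at monomorphic positions outside the comparison. Your callers report only independently confirmed segregating sites, so your comparison already covers their whole output.

At each cutoff, count genotypes that the known cross cannot produce, and count retained calls. Choose the caller with fewer errors at a similar number of calls, since GQ scales differ. As with any Mendelian check, a wrong call that is still a permissible genotype will go unnoticed.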